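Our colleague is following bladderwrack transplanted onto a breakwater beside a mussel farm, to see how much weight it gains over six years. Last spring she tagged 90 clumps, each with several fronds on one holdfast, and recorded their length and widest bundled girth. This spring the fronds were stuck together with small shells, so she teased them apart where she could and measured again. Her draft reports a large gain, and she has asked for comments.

Length times maximum girth squared is the customary predictor, but here the tape encloses mussels as well as seaweed. If shells add a tenth to the girth, estimated mass rises by about a fifth without any growth. Teasing apart fronds tied by byssus threads also tears off the tissue she is following. The reported gain is therefore unreliable.

I recommend leaving the canopy undisturbed and starting a new baseline. She should record length, L, from holdfast to longest tip, and circumference, c, around all fronds 2–3 cm above the holdfast, with consistent tape height and tension. Fouling should be noted at each visit.

She should measure about 200 untagged clumps identically, then harvest, clean and weigh them. Fitting ln(mass) = a + b ln(L × c) and back-transforming with a bias correction gives her estimates. The fit will probably be poorer, but she can repeat the measurement however many mussels arrive.

This advice comes from limited field experience with Ascophyllum, so she should check the calibration for bladderwrack and remeasure some clumps to test repeatability.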